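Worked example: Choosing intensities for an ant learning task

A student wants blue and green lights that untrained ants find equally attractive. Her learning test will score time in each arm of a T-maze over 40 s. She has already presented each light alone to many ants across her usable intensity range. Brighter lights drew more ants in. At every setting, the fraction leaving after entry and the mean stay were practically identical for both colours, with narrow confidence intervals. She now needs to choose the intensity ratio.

The usual procedure is to adjust the lights until ants spend equal time in the two arms. This can mislead when one light holds animals longer. If switching is ignored, equal time requires pB × dB = pG × dG, where p is the fraction entering blue or green and d is the mean stay. When stays differ, the totals can balance only if the light with longer stays is entered less often.

Here the leaving fractions and stays agree throughout the usable range. The d terms cancel, so equal time implies roughly equal entry. The student can proceed with an ordinary time match.

1. She fixes calibration trials at 40 s, the length of her learning test, and chooses an acceptable margin for the preference index, such as −0.1 to +0.1.
2. She holds green constant and offers blue at several intensities, for example at ratios of 1:4, 1:2, 1:1, 2:1 and 4:1. She uses untrained ants, alternates the colours between sides and cleans away trails between runs.
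3. For each ant, she calculates (tB − tG)/(tB + tG), where t is time in the arm.
4. She fits this index against the logarithm of the ratio and reads off the ratio at which it equals zero.
5. She runs fresh ants at that ratio and accepts it if the whole confidence interval lies within her margin. The same tracks supply a routine plot of the fraction in each arm every second, in which she can expect the curves to run together.
6. She begins training, giving the controls the same light exposure as the trained ants, because exposure alone can alter preference.

She has no reason to seek another colour pair or run a separate calibration for first entry. The ratio she has found suits her 40 s test.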